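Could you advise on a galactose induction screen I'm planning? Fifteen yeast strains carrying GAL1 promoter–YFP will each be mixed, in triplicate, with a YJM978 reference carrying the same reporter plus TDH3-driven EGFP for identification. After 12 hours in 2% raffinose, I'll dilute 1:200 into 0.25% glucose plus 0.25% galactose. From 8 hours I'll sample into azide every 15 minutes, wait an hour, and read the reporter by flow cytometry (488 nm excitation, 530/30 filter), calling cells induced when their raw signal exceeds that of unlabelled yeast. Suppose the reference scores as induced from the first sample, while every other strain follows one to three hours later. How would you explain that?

Your detector counts any light between about 515 and 545 nm excited at 488 nm. YFP contributes there, but this is also the standard EGFP channel, and your reference makes EGFP from one of the strongest constitutive promoters in yeast. With GAL1 completely off, those cells would still sit far above unlabelled yeast, probably by one or two orders of magnitude as a rough estimate. They would score as induced even in glucose alone, whereas the other strains must accumulate YFP to cross your threshold.

Could YJM978 really induce earlier? Strains do differ in how readily they induce in mixed sugars, but this measurement would look the same whether the reference induced first, last or never. The overlap also threatens identification, because an induced test cell can move into the gate you use for the EGFP reference.

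I would explain the apparent head start as EGFP being read as YFP. The later rises in the other strains probably reflect real induction as glucose falls, but the one to three hours is not a delay relative to reference induction. You can confirm this by running the reference alone in 2% glucose, where it should still score positive. For the screen, replace EGFP with mCherry or mTagBFP2 and set thresholds from each strain's own uninduced control. If you must keep EGFP, use separate filters, such as 510/20 and 550/30, with single-colour controls for compensation.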